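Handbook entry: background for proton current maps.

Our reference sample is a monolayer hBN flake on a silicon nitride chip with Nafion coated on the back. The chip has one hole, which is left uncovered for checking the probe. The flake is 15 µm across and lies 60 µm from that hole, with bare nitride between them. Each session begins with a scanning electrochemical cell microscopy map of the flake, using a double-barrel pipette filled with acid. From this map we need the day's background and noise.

The natural first move is to average the whole flake, and here that is correct. Supported monolayer can carry real current when a wrinkle connects it to a polymer-backed hole, probably through water beneath the ridge. This flake ends far from the only hole, so none of its wrinkles can reach the Nafion and there is nothing to trace.

1. Land on the exposed Nafion. A large current proves that the circuit is complete, which makes a zero elsewhere meaningful.
2. Check the current between the barrels at each pixel on the flake, and drop failed landings. A meniscus that never touched the surface is not a valid blank.
3. Average the last 100 ms of each 500 ms dwell, because the earlier readings contain the charging transient.
4. Pool the remaining pixels and record their mean and standard deviation as background and noise. Expect a floor of roughly 10 fA.
5. Investigate any sustained current well above that floor as leakage or damage, since this flake offers protons no legitimate route onward.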